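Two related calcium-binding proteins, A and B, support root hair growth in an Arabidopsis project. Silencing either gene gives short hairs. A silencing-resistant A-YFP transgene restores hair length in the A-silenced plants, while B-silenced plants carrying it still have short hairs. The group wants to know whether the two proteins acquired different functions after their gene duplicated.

Declaring that the proteins have diverged could credit evolution with a defect caused by YFP.

Consider a simplified model. A transgene supplies activity e × f, where e is its expression and f is the fraction of function left by the tag. Replacing A requires activity a, whereas covering for B requires activity b.

Self-rescue shows that e × f ≥ a. Failed cross-rescue shows that e × f < b. The biological question is whether e ≥ b, and neither observation answers it. Whenever a ≤ e × f < b ≤ e, the fusion rescues itself perfectly and fails at a job that native A can do.

The remedy is to set f to 1. Put silencing-resistant, untagged A and B individually into both backgrounds, using a separate marker. Include empty vector and A-YFP, compare e by immunoblot, and measure hairs against unrescued and normal plants.

Rescue by untagged A establishes substitution for hair growth at that dose. Failure despite adequate expression and self-rescue, with B succeeding, supports divergence. The model shows only that the error is possible, so the comparison must settle each case.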